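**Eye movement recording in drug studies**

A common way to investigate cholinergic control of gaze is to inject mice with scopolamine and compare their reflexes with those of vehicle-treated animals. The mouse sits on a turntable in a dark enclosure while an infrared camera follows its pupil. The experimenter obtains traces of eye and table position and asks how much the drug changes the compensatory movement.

Prepare the recorded eye with brimonidine 0.2%/timolol 0.5% as well as pilocarpine, in all groups and all sessions, including baselines. Pilocarpine normally keeps the pupil small enough to track, but it needs the muscarinic receptors that scopolamine occupies. Carbachol shares this weakness. Brimonidine takes another route, reducing the noradrenaline release that drives the dilator muscle. Treating every animal alike keeps the drops from confounding the comparison.

The combination's superiority is reported from practice, and the following schedule needs piloting under scopolamine in darkness. Apply 1–2 μL of brimonidine/timolol at injection and 1–2 μL of 1–2% pilocarpine five minutes later, blotting the excess after each. Wait about 15 minutes, then record at matched times, finishing within 90 minutes of injection. Settle on the lowest effective dose.

Correct the calibration for measured pupil diameter. Because the added drugs can cause sedation and slow the heart, monitor alertness and temperature, and compare the combination with pilocarpine alone in vehicle-treated mice. Experiments without a muscarinic antagonist normally need only pilocarpine.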